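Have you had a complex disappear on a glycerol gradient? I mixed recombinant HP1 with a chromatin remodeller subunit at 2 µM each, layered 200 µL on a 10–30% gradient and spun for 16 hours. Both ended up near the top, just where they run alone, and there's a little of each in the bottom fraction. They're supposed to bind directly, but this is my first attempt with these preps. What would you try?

Most likely the complex dissociated during the spin. HP1 often binds partners with micromolar affinity, so at 2 µM only some is bound, and dilution over 16 hours separates the rest. A little of each at the bottom is probably aggregate.

I'd try these in order:

1. Check binding with a quick pull-down, using 10–20 µM of the free partner, brief washes and a beads-only control. Start with 20 mM HEPES pH 7.5, 100 mM NaCl and 0.5 mM TCEP, spinning both stocks first. Binding here points to the gradient as the problem.

2. If they bind, mix at 10–20 µM, counting HP1 as a dimer, and use a small gel filtration column. If you need the gradient, include a few micromolar HP1 throughout and watch the partner shift, or use GraFix with 0–0.15% glutaraldehyde and each protein alone as controls. Since both stayed near the top, spin harder or use 5–20% glycerol, as a small complex might not have been resolved.

3. If they don't bind, check the constructs and preps. HP1 needs an intact, dimeric chromoshadow domain to bind PxVxL-type motifs, which often lie in easily clipped disordered regions. A known binding peptide makes a good positive control.

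If both preps are sound, compare your isoform with the published one, and check whether binding needed phosphorylation or H3K9-methylated nucleosomes.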